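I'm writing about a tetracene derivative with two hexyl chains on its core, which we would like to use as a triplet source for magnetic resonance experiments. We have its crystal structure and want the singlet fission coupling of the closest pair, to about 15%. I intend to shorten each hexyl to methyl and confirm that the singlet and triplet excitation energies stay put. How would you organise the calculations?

Calculate that pair's coupling twice, once with methyl and once with hexyl, before relying on the smaller model. Hold the core positions, monomer preparation and level of theory fixed.

My concern comes from phenylethyl perylenediimide dimers slipped about 3.2 Å lengthwise and 0.4 Å sideways. There, shortening the chains to methyl or hydrogen cuts the computed coupling by around 40%, yet excitation energies scarcely move. That figure cannot be assumed for tetracenes, but a similar effect would break your error budget and still pass your energy test.

Keep methyl if the two couplings agree within 15%. Otherwise, try ethyl first, pointing as the chain does in the crystal, and add carbons until they do.

"What causes it, and would your plan change if the cause were different?" the scientist replies.

The best guess is contact between chain hydrogens and the adjacent π core. The plan would stay the same, because comparing the couplings reveals a trimming error of any origin. Submit the methyl and hexyl jobs together.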